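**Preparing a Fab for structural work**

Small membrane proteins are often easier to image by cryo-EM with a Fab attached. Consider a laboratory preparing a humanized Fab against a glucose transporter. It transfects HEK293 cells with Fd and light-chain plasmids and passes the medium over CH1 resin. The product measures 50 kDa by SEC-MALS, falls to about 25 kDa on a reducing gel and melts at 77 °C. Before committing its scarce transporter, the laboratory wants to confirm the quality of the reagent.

The essential remaining question is which two chains make up the protein. An unpaired CH1 domain is ordinarily held in the endoplasmic reticulum by BiP. Some humanized heavy chains, however, pair with each other and are exported even when light chain is available. The resulting Fd homodimer is disulfide-linked, binds CH1 resin and resembles Fab in both mass and thermal stability. All the observations above therefore fit either molecule, although only Fab can be expected to bind the transporter.

This behavior is known in CHO cells. Its frequency in HEK293 and other hosts is not established, so the preparation should be examined directly.

The most informative step is non-reduced intact LC-MS. Predict the masses of Fd–light, Fd–Fd and light–light from their sequences, subtract 2 Da for every disulfide, and allow for modifications such as pyroglutamate. Inspect the spectrum for each. Reduction destroys the pairing information, and merely detecting both chains afterward cannot exclude a mixture.

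Next, express Fd by itself in the same host and purify it in the same way. Abundant, clean dimer shows that the sequence is susceptible and serves as a reference material. It does not measure contamination of the working batch.

To obtain that figure, resolve the batch's reduced chains and determine their molar ratio, R = Fd/light, with calibrated responses. Each Fab contributes one of each chain, while each homodimer contributes two Fd chains. When no other species is present, the homodimer fraction is therefore (R−1)/(R+1). A ratio of 1.5 corresponds to 20%.

If dimer is found, repeat the expression with more light-chain plasmid. A fivefold excess is a reasonable first attempt. Capture through the light chain should also work in principle, but needs verification. After either change, measure intact mass and binding again. Until pairing has been measured, describe the reagent as consistent with Fab, Fd homodimer or a mixture.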